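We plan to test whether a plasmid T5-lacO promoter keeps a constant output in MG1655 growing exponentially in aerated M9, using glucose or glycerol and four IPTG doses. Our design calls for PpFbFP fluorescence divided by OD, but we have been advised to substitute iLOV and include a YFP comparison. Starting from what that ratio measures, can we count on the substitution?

Yes. Fluorescence is proportional to glowing molecules and OD to biomass, so

fluorescence/OD ∝ reporter per biomass × fraction glowing.

Both factors can depend on the protein chosen, so a slope need not come from the promoter. In your system, PpFbFP and EcFbFP give falling ratios, especially on glycerol. iLOV eliminates that fall on both carbon sources and closely tracks YFP across a broad IPTG range.

Make the substitution, and grow otherwise identical iLOV and YFP strains together on a well-aerated plate, in separate wells. Subtract nonexpressing cells' fluorescence/OD in each channel, and attribute the shared trend to the promoter.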